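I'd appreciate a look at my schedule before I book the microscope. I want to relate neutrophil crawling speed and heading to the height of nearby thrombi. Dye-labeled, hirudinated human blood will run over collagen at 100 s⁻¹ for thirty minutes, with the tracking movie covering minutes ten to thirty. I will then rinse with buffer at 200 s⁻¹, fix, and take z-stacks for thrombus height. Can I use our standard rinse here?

Yes, use your standard rinse. Removing the blood causes trouble when live movement is recorded afterward. In this preparation, washing at 200 s⁻¹ or stopping the pump makes healthy neutrophils slow down and lose their upstream preference.

Your movie ends before the buffer arrives. Every speed and heading will come from cells in flowing whole blood, and a later rinse cannot alter frames that are already saved. Its only job is to prepare the channel for fixation, so you need no extra channel to test its effect on migration.

On the day, work in this order.

1. Save the stage coordinates and note the flow direction for each field.
2. Record through minute thirty with the blood running.
3. Rinse and fix, using the same timing for every sample.
4. Return to the saved fields and acquire your stacks.
5. Pair each track with the endpoint height of its nearest thrombus.

Go ahead and book the microscope for the schedule you have written.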